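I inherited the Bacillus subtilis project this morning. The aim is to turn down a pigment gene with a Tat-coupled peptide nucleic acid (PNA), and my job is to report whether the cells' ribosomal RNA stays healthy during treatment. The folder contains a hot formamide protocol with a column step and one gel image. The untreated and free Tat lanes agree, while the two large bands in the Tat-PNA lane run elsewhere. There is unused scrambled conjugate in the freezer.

A picture like this could originate in the living cells or in the extraction tube. In Salmonella, Tat-PNA followed by hot formamide moves the 23S and 16S bands considerably, columns notwithstanding, whereas lysozyme extracts look normal. I don't know whether that carries over to Bacillus, so I have to find out before reporting damage.

I was tempted to trust the protocol because of the free Tat lane. But that control can look fine while the artifact is present with the whole conjugate. Borrowing a KFF conjugate would leave the same gap.

I will therefore treat fresh cultures with targeting and scrambled Tat-PNA and split them, along with an untreated control. One portion gets formamide. The other gets RNAprotect, then lysozyme in TE, 3.5 volumes of RLT and ethanol to 60%. I will start at 0.5 mg/mL lysozyme for five minutes and check yield, since this Gram-positive wall may need more. Both portions go onto miRNeasy columns and one urea gel, equally loaded.

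If both conjugates move the bands only in formamide extracts, I will blame the preparation and switch. If the shift persists, the question stays open.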